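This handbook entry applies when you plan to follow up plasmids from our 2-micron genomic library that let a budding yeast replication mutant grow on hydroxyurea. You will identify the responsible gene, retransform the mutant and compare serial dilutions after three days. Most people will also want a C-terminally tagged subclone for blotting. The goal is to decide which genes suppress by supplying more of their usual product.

1. Sequence both insert–vector junctions. Translate any frame entering the vector to its first stop, and record residues lost and gained, because a clipped gene can acquire a tail. Genes wholly inside the insert escape this concern.

2. Whenever evidence rests on a truncated or tagged gene, clone it full-length and untagged into the same vector, with native promoter and 3′ UTR. This is the essential control. A vector tail or Myc tag makes Sgv1 suppress H3K36R on caffeine when wild-type Sgv1 cannot, so our tagged subclones need checking too.

3. Spot this clone, empty vector, the library plasmid and the tagged version on the same plates. Comparable rescue supports ordinary dosage suppression.

4. Keep candidates whose untagged clone fails, since insert boundaries or UTRs could explain the difference. Rebuild the exact library variant and a full-length version with an unrelated tail, keeping promoter and 3′ UTR constant. Rescue by both shows that altering the terminus causes suppression.

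5. Compare tailed and untagged protein levels before claiming altered function, because a tail might simply change accumulation.

6. Report the exact allele that suppresses.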